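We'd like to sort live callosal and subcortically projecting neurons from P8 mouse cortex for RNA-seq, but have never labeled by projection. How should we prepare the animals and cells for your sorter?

I'd label each population retrogradely at P3 to P4, then microdissect and dissociate with papain at P8. Use cholera toxin B (CTB) conjugated to Alexa 488 or 647, in separate pups at first. Retrobeads are better for tightly confined injections, while AAV expression may be too weak after four days.

1. Practice the injections with dye, and run one pilot litter through to RNA.
2. Under hypothermia or isoflurane, inject 0.5 to 1% CTB through a glass pipette. For callosal neurons, place 50 to 100 nl at three or four sites in the opposite cortex. If you need more deep-layer cells, inject the corpus callosum itself, which also labels many neurons that later lose their callosal axon. For layer 5 subcerebral neurons, put about 100 nl into the pons on the side you will collect, ideally with ultrasound guidance. Inject the thalamus if you want corticothalamic cells.
3. At P8, slice in ice-cold, oxygenated ACSF, reject missed injections, and dissect the same labeled area from each brain under fluorescence.
4. Digest in papain (about 20 U/ml) with DNase for 20 to 30 minutes at 34 to 37°C. Actinomycin D limits dissociation-induced transcription.
5. Triturate gently with fire-polished pipettes, then spin through an ovomucoid cushion at 100 to 200 g for five minutes.
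6. Resuspend at one to five million cells per ml in cold Hibernate A without phenol red, containing 0.5% BSA. Filter at 40 µm, add DAPI, and keep on ice.
7. Bring uninjected cortex and single-color controls, and confirm the lasers when booking. Sort DAPI-negative, tracer-positive singlets within an hour, using a 100 µm nozzle at about 20 psi.
8. Collect directly into lysis buffer and freeze. A few thousand cells suffice for low-input libraries.

Plan on four replicates per population, each pooling two or three pups, with both populations on every sort day. Check purity by qPCR for Satb2 and Fezf2 enrichment in callosal and subcerebral cells, respectively. Large layer 5 neurons are fragile, so if yields are poor, triturate less and try a 130 µm nozzle.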